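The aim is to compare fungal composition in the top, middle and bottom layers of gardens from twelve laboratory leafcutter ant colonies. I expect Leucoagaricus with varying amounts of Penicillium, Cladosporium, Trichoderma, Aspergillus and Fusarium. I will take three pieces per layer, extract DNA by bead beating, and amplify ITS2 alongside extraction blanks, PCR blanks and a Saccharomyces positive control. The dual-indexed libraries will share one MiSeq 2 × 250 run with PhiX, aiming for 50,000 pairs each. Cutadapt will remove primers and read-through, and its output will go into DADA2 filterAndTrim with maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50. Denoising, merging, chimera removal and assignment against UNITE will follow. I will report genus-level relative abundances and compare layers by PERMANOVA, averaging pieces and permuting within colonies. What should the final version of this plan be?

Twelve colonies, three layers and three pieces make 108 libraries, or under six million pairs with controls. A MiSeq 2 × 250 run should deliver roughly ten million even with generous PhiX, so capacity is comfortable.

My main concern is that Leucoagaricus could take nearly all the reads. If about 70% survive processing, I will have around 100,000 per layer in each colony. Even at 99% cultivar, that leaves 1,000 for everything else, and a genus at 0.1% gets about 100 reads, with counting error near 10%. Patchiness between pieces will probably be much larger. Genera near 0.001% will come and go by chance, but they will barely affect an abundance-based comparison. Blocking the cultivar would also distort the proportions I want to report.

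Those figures assume that every genus survives processing equally well. Could the discarded reads belong mostly to one fungus? Read quality depends partly on sequence, and ITS2 differs between genera in GC content and homopolymers. Since truncQ=2 cuts only at very bad bases, a genus whose reads deteriorate early could keep its poor tails and fail maxEE. Loosening that limit might just move the loss to merging. I cannot say which genus, if any, would suffer, but abundant Leucoagaricus would keep total retention looking healthy, and the Saccharomyces control could pass regardless.

I will keep the sampling, sequencing and statistics, and add sliding-window trimming before filterAndTrim, cutting each read where five bases average below Q20. Because trimming can cost long amplicons their overlap, I will also classify a subsample of unfiltered forward reads from every library and compare genus proportions with the merged table. If a genus is still depleted, I will analyse all samples from trimmed forward reads alone.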